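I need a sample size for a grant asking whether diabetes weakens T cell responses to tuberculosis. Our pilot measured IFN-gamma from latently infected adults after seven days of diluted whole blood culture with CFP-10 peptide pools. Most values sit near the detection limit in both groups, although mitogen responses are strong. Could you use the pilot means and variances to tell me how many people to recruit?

Repeat the pilot with low-endotoxin recombinant CFP-10 at 5 µg/mL before calculating anything. Peptides can give almost no IFN-gamma in week-long whole blood, probably because they degrade, and mitogen cannot reveal this. Your means and variances may therefore describe assay failure. The evidence is tentative and differs among labs, so compare both formats overnight and at day 7 in infected and unexposed donors. If peptides work only overnight, size the study from the background-subtracted protein results. If you must keep peptides, pilot and run an overnight assay instead.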